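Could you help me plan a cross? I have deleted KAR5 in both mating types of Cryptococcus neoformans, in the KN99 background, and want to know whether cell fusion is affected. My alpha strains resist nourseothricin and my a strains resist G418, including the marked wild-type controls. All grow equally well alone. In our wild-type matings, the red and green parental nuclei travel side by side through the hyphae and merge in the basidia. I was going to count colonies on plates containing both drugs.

Counting colonies suits this cross. A colony needs both a fusion event and growth of the product, which becomes a problem when nuclei normally merge soon after the cells do. That often happens in C. deneoformans, where a kar5 parent can lower counts severalfold despite normal cell fusion. Your nuclei stay apart until the basidium, so the products do not depend on karyogamy to start growing. Go ahead with the standard assay.

1. Grow each parent overnight, wash the cells, and adjust all suspensions to the same density.

2. Mix equal numbers of opposite mating types. Set up wild type by wild type, each mutant by its wild-type partner, and mutant by mutant, using at least three independent cultures.

3. Spot equal volumes on one batch of mating medium, and incubate them together in the dark at room temperature for 24 hours. Spot each parent alone as well.

4. Scrape each spot into the same volume of sterile water, disperse the cells thoroughly, and prepare tenfold dilutions.

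5. Spread them on YPD with both drugs and on plain YPD. Use the same dilution range for mutant and control crosses, with more dilute samples on the plain plates.

6. Incubate all crosses under identical conditions until colonies are countable. Confirm that the unmixed parents fail to grow on both drugs together.

7. Correct the counts for dilution and plated volume, then divide double-resistant colonies by total colonies to get each fusion frequency.

8. Divide each mutant frequency by the wild-type frequency from the same day, and report the mean and spread across replicates.

A ratio near 1, which is what I would expect here, means that the deletion has no detectable effect on cell fusion. You do not need heavier plating or a separate imaging assay to draw that conclusion.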